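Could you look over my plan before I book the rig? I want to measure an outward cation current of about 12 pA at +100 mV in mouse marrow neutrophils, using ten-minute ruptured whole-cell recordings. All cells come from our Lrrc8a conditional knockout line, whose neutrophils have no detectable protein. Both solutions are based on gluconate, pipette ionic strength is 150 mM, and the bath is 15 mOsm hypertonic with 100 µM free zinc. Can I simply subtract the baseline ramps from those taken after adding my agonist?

Yes, you can. The usual worry with this design is that dialysis switches on the neutrophil's swelling-activated anion current, even in a slightly hypertonic bath. Gluconate carries some of it, so it grows between the baseline and agonist ramps and gets counted as a response. In wild-type cells, you would need a blocker such as NPPB, or perforated patch.

That current depends on LRRC8A, which all your cells lack. A blocker would bring possible effects on your cation channel for no benefit, so keep your plan.

1. Calculate free zinc and calcium with gluconate binding included, so that proton current stays suppressed and calcium is what you intend.
2. Break in, let the pipette solution equilibrate, and collect baseline ramps.
3. Apply the agonist, watching that the seal and access resistance hold steady.
4. Subtract the averaged baseline, correct voltages for the junction potential, and divide by cell capacitance.
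5. Give other cells vehicle on the same schedule to check for ordinary drift.

Report the difference as your agonist-evoked current.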